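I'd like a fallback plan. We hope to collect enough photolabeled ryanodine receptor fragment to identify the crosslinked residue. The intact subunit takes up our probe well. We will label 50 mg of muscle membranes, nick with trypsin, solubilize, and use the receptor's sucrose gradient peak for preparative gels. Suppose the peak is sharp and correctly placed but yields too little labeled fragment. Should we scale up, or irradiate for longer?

Before doing either, consider that you are collecting a piece by following the structure it was cut from. That works only for pieces that stay attached, and the others are lost selectively. Parasitologists face this with deer hides: one worm species' nodules mostly remain on the carcass at skinning, so gathering more hides is a poor way to find it.

Your carcass would be the upper gradient. If the labeled piece is there, a bigger preparation would send most of the extra product down the sink too. The digested receptor can form a normal peak while most of a heavily labeled, roughly 70-kDa membrane fragment stays near the top. Detergent probably dislodges it, although that is untested, and your probe may label elsewhere.

Keep all the fractions and the pellet, and examine them for label and protein, alongside a digest labeled with excess competitor. Sequence the competable bands, as competition alone won't distinguish receptor from other binders such as the calcium pump. Compare them with purified receptor that you have labeled, digested and loaded without a gradient. Then take your preparative material from whichever fractions actually contain the labeled receptor fragment.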